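Seeing a model forecast microbial proportions well, a hasty reader would trust its growth rates. Yet such models hold the total number of microbes constant. Where it really varies greatly, those rates can be badly wrong, possibly because they take up the variation that was denied a term.

Similarly, virologists infer how many genomes start replicating in a plant cell from how often two reporter colours coincide. Unequal colour shares make coincidences rarer, so assuming equality yields too few genomes. The cure is to estimate share and number together.

In each case, something stipulated corrupts something estimated. Keep that in mind when bringing us a request like this one.

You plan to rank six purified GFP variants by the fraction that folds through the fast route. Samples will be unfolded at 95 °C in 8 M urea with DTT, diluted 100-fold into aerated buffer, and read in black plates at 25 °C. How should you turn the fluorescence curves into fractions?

Any fraction stipulates what belongs in its total, and inherits mistakes made there. Equating total recovery with folding sets all other contributions to zero, as unexamined a choice as constant abundance or equal colours. Extra signal would shrink each fast fraction and, if it varied among preparations, could reorder your ranking.

GFP can show such a contribution without deliberate chromophore reduction: typically 10–20% of recovery, near 0.02 min⁻¹, probably from immature protein maturing. Estimate it with a third exponential, leaving the rate free. Unlike a colour, however, a phase doesn't announce its identity. Denature every variant with 5 mM dithionite as well, dilute without it, and measure reoxidation, since rates range from roughly 0.01 to 0.1 min⁻¹. Record both experiments for five maturation half-times. Where the rates match, omit the third amplitude and rank by A1/(A1 + A2).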